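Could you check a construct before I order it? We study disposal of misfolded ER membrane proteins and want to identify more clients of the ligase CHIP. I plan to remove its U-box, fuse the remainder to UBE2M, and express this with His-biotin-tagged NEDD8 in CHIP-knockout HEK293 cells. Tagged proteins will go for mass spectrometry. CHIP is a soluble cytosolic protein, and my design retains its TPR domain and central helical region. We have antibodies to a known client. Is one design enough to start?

Yes, order it. A lone catalytic-domain deletion is risky when the ligase itself crosses the membrane several times. Such a fusion can be expressed yet barely transfer NEDD8, so short cytosolic fragments need testing beside it. CHIP is soluble, however, and your fusion carries no membrane region, wherever its clients reside. Keep the TPR and helical regions as planned. Confirm expression, total NEDD8 conjugates and modification of your known client against unfused CHIP, then proceed to nickel and streptavidin purification.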